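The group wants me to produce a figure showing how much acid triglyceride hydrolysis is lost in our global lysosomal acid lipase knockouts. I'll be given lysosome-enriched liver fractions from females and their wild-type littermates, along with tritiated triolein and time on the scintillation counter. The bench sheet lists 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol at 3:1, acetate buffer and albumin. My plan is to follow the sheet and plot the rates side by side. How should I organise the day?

First I should think about whether this substrate can tell the genotypes apart. The case that fails is triolein emulsified with nothing but phosphatidylcholine, on which liver fractions from complete knockouts run at close to the wild-type rate. On my sheet, a quarter of the phospholipid is phosphatidylinositol. Negatively charged phospholipid favours lysosomal acid lipase over the other acid lipase activity in liver, so this is already the right emulsion, and a straightforward comparison will do.

I'll start with the substrate. I need to dry enough lipid for 300 µM triolein, with the tritiated tracer at 10 µCi/ml, and 45 µM total phospholipid. At 3:1 by moles, that comes to 33.75 µM phosphatidylcholine and 11.25 µM phosphatidylinositol. Bis(monoacylglycero)phosphate is optional, so I needn't order any. I'll sonicate the lipids in 100 mM sodium acetate at pH 4.5 and then add fatty-acid-free albumin to 5%.

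Next come the samples. I'll adjust each fraction to 50 µg of protein in 100 µl, add 100 µl of substrate, and leave the tubes at 37 °C for an hour, together with the usual buffer blanks. Then I'll extract the liberated fatty acid and count it. An aliquot of the substrate will give me the conversion from counts to nanomoles of fatty acid. Each rate is the blank-corrected amount released in that hour, divided by 0.05 mg.

During the counting I can start the routine blot for lysosomal markers in both genotypes. Knockout fractions come out less enriched, so that panel belongs beside the activity data.

Nothing on the sheet needs changing. I'll run it as written, plot the two groups together, and report the difference as the loss of acid triglyceride hydrolase activity in the knockout fractions.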